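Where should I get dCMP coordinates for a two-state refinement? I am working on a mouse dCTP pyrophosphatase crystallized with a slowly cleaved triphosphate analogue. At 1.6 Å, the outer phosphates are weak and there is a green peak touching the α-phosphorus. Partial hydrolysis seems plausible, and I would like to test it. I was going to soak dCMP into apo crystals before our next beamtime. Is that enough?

It may not be. Soaked nucleotide can take up a relaxed conformation with no oxygen at your peak, making a real mixture look pentacovalent. Get the coordinates from your analogue co-crystals after they finish reacting. Add nothing, freeze some at intervals, and choose those with a sharp monophosphate and no β or γ omit density. Their phosphate can remain as inversion left it, even when neither metal nor leaving group is ordered. The precedent is a lone dUTPase, so do your soak too and see which conformation reaches the peak.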